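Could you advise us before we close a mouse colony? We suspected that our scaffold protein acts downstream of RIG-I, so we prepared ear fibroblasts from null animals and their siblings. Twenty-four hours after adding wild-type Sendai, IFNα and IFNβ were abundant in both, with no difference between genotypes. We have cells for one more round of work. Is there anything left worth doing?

Yes, and keep the colony meanwhile. Wild-type Sendai can conceal a partial signalling defect, though the evidence is limited to one adaptor. Spend your cells on a parallel comparison of that virus, existing C- or V-deficient strains, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Match the Sendai doses and harvest times. Alongside interferon and IRF3 activation, read NF-κB through IL-6 and IRF7 through early IFNα transcripts excluding α4, since either branch can weaken with IRF3 intact. Reserve cells for rescue. Call the scaffold dispensable here only if all these responses are normal.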